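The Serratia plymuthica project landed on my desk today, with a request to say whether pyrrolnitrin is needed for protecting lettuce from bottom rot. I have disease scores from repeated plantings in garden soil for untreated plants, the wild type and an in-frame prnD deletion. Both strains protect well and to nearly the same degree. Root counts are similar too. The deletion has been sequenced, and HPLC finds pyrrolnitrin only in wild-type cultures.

I should do the standard comparison and, if the uncertainty is small enough, report that this strain's pyrrolnitrin production is probably dispensable in this soil. I don't need another mutant.

I would hesitate if the deletion were early in the pathway, in prnA for example. Such a mutant keeps its later enzymes and might finish an intermediate released by soil neighbors, despite making nothing in a flask. I would then want a downstream deletion and a feeding test. But PrnD performs the last step, turning aminopyrrolnitrin into pyrrolnitrin. Any intermediate arriving from the soil still meets the block. The strain I have is already the one I would have asked for.

That leaves the ordinary work.

First, I'll confirm that untreated plants became diseased enough in each planting for a loss of protection to be visible.

Second, I'll compare disease between mutant and wild type, using the pot as the experimental unit and the planting as a block. I want the difference and its confidence interval, because a nonsignificant test alone could just mean noisy scores.

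Third, I'll set that interval against the total benefit of the wild type over no treatment. If it excludes a meaningful loss of that benefit, I'll accept the result. If it doesn't, I'll ask for more pots of the same treatments.

Fourth, I'll present the root counts, sequencing and HPLC traces beside the disease scores, so readers can see that the mutant is correct and colonizes normally.

Finally, I'll keep the wording to what was tested. The claim will be that the strain does not need to make pyrrolnitrin to protect lettuce under these conditions. These data don't identify what does provide the protection, and they don't speak for other soils or diseases.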